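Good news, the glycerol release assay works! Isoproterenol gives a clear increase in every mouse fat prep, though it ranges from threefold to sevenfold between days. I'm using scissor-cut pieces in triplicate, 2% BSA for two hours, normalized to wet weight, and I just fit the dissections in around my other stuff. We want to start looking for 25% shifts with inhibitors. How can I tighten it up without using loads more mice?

Start by fixing the dissection time and comparing each inhibitor with vehicle within the same mouse. Lipolysis varies with time of day and feeding, so fitting dissections around other work is a likely source of your spread. Choose a one-hour slot, say two to three hours after lights-on, and keep feeding, age, sex and depot consistent.

The threefold to sevenfold range may also be less troubling than it looks. Basal release is small and noisy, and a change from 1 to 0.43 produces that whole range with no change in stimulated release. Plot basal and stimulated rates separately from your existing runs. If basal is the culprit, express inhibitor results as a percentage of that mouse's isoproterenol plus vehicle rate.

Next, tighten the wells. Cut pieces of about 3 to 5 mg, avoid large vessels, mix them and distribute about 20 to 25 mg per well in 0.5 mL. Keep the tissue warm, preincubate for 30 to 60 minutes and change the medium to remove glycerol from damaged cells. Use one lot of fatty acid-free BSA and blot consistently before weighing. Sample at one and two hours once to check linearity. If basal still wanders, adenosine deaminase at 1 U/mL with 100 nM PIA standardizes adenosine tone.

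For inhibitors, run one isoproterenol curve and choose about the EC70 to EC80, often tens of nanomolar, because saturation can hide modest inhibition. Make it fresh, pretreat with inhibitor for 30 minutes and match DMSO. Both gonadal pads from an adult should supply roughly 12 to 20 wells, enough for several conditions in quadruplicate. Include atglistatin at 10 to 40 µM as a positive control.

Mice are your replicates. If the paired percentage effect has a standard deviation of 15 points, five or six mice give about 80% power for a 25% shift. If well-to-well variation stays above 15 to 20%, try isolated adipocytes, which you can pipette from one uniform suspension.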